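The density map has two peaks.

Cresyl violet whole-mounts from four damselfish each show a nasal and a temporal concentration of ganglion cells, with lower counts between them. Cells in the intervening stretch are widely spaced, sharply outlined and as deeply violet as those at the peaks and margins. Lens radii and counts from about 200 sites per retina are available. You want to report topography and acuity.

Report both peaks and calculate acuity as usual. A broken band is suspect when leftover vitreous has weakened the stain along the meridian, because crowded cells then go uncounted. Here the cells between the peaks are fully stained and visibly far apart, which is what true low density looks like. The arrangement also repeats across animals, so there is no reason to prepare more retinas.

Confirm that the coefficient of error is below 0.1, and resample each peak at half the grid size. Take the higher density as D, in cells/mm². Multiply that eye's lens radius in millimetres by 2.55 to obtain f, and find a = arctan(1/f) in degrees. The anatomical acuity is √D/(2a) cycles/degree.

Give the value for each fish and say whether displaced amacrine cells were included. Describe the two concentrations as separate specialisations, and discuss them alongside cone distribution and relatives of comparable size. Note that the living fish will usually perform somewhat below the anatomical estimate.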